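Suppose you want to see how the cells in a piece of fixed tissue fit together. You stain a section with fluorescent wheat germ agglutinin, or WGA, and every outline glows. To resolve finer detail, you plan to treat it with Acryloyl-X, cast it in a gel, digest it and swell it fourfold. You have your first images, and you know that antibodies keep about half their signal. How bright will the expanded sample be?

You might divide by 64 and halve the answer. But average intensity scales as R/E³, where E is linear expansion and R is the fraction retained, and that half belongs to antibodies. Acryloyl-X attaches to amines. WGA has few lysines, so much of it apparently washes away, however brilliant it looked.

So hand the pattern to something that will stay. From your first section, stain with biotinylated WGA and wash. Then incubate overnight with acrylamide-modified streptavidin and wash again. This must happen before gelation, because the streptavidin becomes part of the polymer and marks the spot even after the lectin leaves. Keep free biotin away, since you need those binding sites. Now anchor, gel and digest as usual. Rinse out the protease, add a biotin-coupled fluorophore overnight, wash and expand.

The evidence for the loss is qualitative, and laboratories report mixed results, so check it yourselves. Carry a directly labeled section alongside, and divide its integrated, background-subtracted signal after expansion by that before, using the same anatomical volume and settings. That is your R. Choose exposures from the expanded samples.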